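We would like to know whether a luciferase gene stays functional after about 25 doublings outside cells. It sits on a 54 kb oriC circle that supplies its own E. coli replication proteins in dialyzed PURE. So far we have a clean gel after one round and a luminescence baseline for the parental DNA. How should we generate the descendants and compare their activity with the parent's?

First keep the circle whole, or a dimmer signal could simply reflect shorter descendants that dropped the reporter. Such molecules probably arise when DNA breaks and rejoins. Although they replicate faster on shared proteins, curbing their formation can preserve a series this short without encapsulation.

1. Start at 50 pM, with 8% (w/v) dextran 200,000 in both reaction and outer buffer at every passage. This matters most.
2. After each nine-hour incubation at 37°C, dilute a sample fivefold into replication buffer with supercoiling and repair enzymes and RNase A. Incubate for 15 minutes at 37°C, then quantify full-length supercoils against standards on 0.5% agarose.
3. Dilute the unpurified reaction by its output-to-input ratio. Repeat until the log2 ratios sum to about 25.
4. Purify parental and final DNA identically, express equal full-length amounts under nonreplicating conditions, and divide descendant luminescence by parental luminescence.

Protection is not established for your construct, so compare gels with a dextran-free lineage for at least three passages. Sequence the endpoint before interpreting any loss of activity.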